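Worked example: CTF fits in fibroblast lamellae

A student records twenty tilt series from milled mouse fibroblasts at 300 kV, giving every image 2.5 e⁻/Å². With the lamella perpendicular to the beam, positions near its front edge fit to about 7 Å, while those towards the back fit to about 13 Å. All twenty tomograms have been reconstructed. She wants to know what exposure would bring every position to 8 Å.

The fits vary with position although the dose is constant, and lamellae often thicken towards the back. Untilted fit resolution follows local thickness, probably through defocus spread. Even tripling her exposure should mainly lift the confidence score, leaving the limit about where it is.

She should measure thickness in each tomogram, plot the fit limits against it, and mill to the value that corresponds to 8 Å. Because this relationship is only correlational, she should then confirm that the new positions are both thinner and fitted to finer resolution.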